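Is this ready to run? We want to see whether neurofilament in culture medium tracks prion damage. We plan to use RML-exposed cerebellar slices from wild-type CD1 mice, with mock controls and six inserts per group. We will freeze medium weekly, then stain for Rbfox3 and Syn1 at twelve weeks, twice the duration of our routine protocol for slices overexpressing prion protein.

Best answer: Not yet, because your stopping point is scaled from a much quicker system. A process with a long delay gives the same flat trace as one that never starts. People studying enzymes that burst bacteria meet this when a weakened variant sits apparently idle throughout a run timed for the normal enzyme, then clears the suspension hours later.

Your wild-type slices correspond to that variant. At twelve weeks they should still stain like the mocks, and you could reject neurofilament without ever giving it measurable damage to track.

In this tissue, much as in the animal, prions plateau around day 77 while neuronal and synaptic loss shows only from about day 140. That timing rests on limited evidence, so verify the loss against age-matched mocks. Keep collecting medium through day 168, which healthy cultures can reach, and stain mainly on days 140 and 168, as you would for a neuroprotection test. Start a backup batch too.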